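A Drosophila stock marked with mini-white can carry a second insertion on the same chromosome that separates during backcrossing and gives darker eyes than the intended allele. Keeping the reddest flies can then discard your allele, while pooling all pigmented flies gives a mixed line. Both insertion lines can be homozygous lethal, so the expected lethality does not confirm your choice.

This is known from one copy of Bloomington stock 10576, carrying the P{lacW} allele jeb[k05644], where orange eyes mark the intended insertion and red eyes mark one elsewhere. How common second insertions are isn't established, and the paler line shouldn't be assumed correct in other stocks, because pigmentation depends on insertion site. The general principle is that a marker reports a transgene anywhere in the genome and does not identify a locus.

With any unverified stock, watch for different shades among flies of the same age and sex, and genotype the finished line by default. A workable recipe is to backcross carrier females to white-eyed males for six or more generations, keeping each shade as its own line. Test single-fly DNA with a junction PCR, using one primer in the transposon and one in the flanking gene, alongside a transposon-internal reaction and a genomic control. Keep the line with the junction product. This costs an extra line and a few PCRs.

Include the original stock and recipient strain as controls. If only some pigmented flies have the junction, first try rebuilding from single positive founders until the shade is uniform. If only the original stock has it, restart from there. If the original also lacks it, check the primers and the stock's identity.

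A junction-positive line can still carry a tightly linked or similarly pigmented second insertion. If your conclusion depends on excluding one, try copy-number measurement or insertion mapping.

Measure target mRNA and compare phenotypes with wild-type siblings, but do not reject a junction-positive line just because expression in heterozygotes falls by less than half. In the lines separated from this stock, females heterozygous for the true allele have only about a quarter less target mRNA, while those with the other insertion have more than wild type. The cause of that increase is unknown. It could reflect compensating modifiers or an effect of the second insertion itself. Either way, do not treat the second-insertion line as a neutral control.

Following eye colour is fine once a line is verified to carry a single insertion at the right site, and shade differences that merely track age, sex or homozygosity need no separate stocks. Until then, keep every shade and let the junction PCR decide.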